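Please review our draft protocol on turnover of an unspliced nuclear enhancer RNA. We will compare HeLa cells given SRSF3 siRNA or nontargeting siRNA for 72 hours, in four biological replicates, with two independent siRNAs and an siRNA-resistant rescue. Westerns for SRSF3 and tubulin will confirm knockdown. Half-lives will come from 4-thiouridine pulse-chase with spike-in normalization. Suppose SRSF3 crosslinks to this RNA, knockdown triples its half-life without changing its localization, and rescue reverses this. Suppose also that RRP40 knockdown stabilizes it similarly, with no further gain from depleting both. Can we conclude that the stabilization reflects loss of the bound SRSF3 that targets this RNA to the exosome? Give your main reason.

Your controls dispose of several alternatives. Two siRNAs and a rescue make off-target effects unlikely. The spike-in normalized pulse-chase separates decay from synthesis without transcription inhibitors, and unchanged localization argues against escape from nuclear decay by export. Assuming the assay could have resolved a still longer half-life, the double depletion suggests that SRSF3 and the exosome act in the same pathway.

Getting from a shared pathway to direct targeting, however, requires that the knockdown remove SRSF3 from this RNA while leaving the decay machinery intact. That is reasonable for a dedicated adaptor removed quickly. SRSF3 regulates the splicing, polyadenylation and export of many mRNAs, and 72 hours allows ample time for their protein products to change. Your RNA being unspliced excludes an effect on its own splicing, but exosome subunits, MTR4 and the NEXT and PAXT adaptors are made from spliced transcripts. Westerns for SRSF3 and tubulin say nothing about their abundance or activity.

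If SRSF3 loss compromised any required component, the enhancer RNA would be stabilized, rescue would restore decay, and RRP40 depletion would add nothing because the pathway was already disabled. I do not know that this happens in your cells, but it predicts every functional result you describe. Crosslinking does not settle the matter, since SRSF3 binds many RNAs and occupancy need not cause decay.

The explanations separate if you disrupt binding while leaving cellular SRSF3 intact. I would mutate the RNA's binding sites and confirm loss of crosslinking. Direct targeting predicts a stabilized mutant that gains nothing further from SRSF3 knockdown. Alongside it, measure the decay of a few nuclear exosome substrates that SRSF3 does not bind in your existing samples.

So no, you cannot yet draw that conclusion. The data would show that turnover depends on SRSF3, but there remains a substantial risk that prolonged depletion stabilizes this RNA indirectly by weakening the exosome pathway itself.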